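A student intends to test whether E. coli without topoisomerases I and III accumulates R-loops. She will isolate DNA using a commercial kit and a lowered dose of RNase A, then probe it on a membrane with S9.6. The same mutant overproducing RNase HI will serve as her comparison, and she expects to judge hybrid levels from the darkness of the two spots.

**What besides hybrids can darken her spots?**

Double-stranded RNA can persist through her extraction, and S9.6 detects it too.

**Would a paler spot from the overproducing strain establish that the signal is hybrid?**

It would not. The RNA background is itself stronger without overproduction, so either kind of molecule can produce that contrast.

**How should she obtain a valid comparison?**

She should treat two equal portions of every sample with RNase III, adding RNase HI to one of them. She should then blot them side by side and score only the intensity lost through that addition.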